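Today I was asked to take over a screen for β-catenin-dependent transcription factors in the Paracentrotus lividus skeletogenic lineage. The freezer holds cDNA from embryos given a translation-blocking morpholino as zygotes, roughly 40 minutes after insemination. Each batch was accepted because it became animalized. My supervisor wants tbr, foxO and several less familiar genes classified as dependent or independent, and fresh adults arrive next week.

I should inject next week's eggs before fertilizing them, and call nothing independent until then. The frozen material comes from embryos that had 40 minutes to translate β-catenin, and a morpholino leaves that protein untouched. About half that time is enough to give roughly normal skeletogenic qPCR levels in this species. Animalization was a poor acceptance test, since early and late blocks both cause it.

I'll split one spawning into egg-injected, zygote-injected and control groups, then collect at around 10 and 15 hours. Alongside the candidates I'll run alx1, which should disappear only with egg injection, and foxA and gcm, which should drop in both knockdowns. I'll also fix embryos for tbr staining, because a normal total can conceal patchy cells that fail to ingress.

Any candidate lost only in the egg-injected group goes down as dependent, with brief production sufficient. An unchanged value from the freezer stock alone stays inconclusive. The 20-minute estimate comes from limited photorelease evidence, so my sibling groups will check that it carries over to injection.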